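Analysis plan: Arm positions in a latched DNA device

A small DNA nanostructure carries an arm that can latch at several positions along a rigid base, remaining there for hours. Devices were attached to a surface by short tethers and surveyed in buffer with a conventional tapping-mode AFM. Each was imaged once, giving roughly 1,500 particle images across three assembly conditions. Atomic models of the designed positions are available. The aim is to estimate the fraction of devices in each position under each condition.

Rationale. A conventional AFM, like a high-speed one, collects lines in succession. Although the arm stays latched, the whole device can rock and slide between lines. Whole-image comparison with static models can then reward an accidental match to the frayed perimeter and select the wrong arm position, even when the tip is known and tilt is constrained. We will therefore learn states from simulated moving particles and determine orientation afterward.

Structures. Molecular dynamics will start from positions across the arm's range. Clustering will target RMSD under 2 Å within states and over 3 Å between them, as far as the device's flexibility permits. Thousands of snapshots will be retained.

Images. Clean renderings will use our pixel size and random positions and plausible orientations. Tip radii of 1–3 nm and half-angles of 5–30° will be extended to cover our probes. Each rendering will have a counterpart in which every line receives an independent Gaussian offset from the original pose. Initial standard deviations will be 0.9 nm for translation, 2.5° for tilt and 5° for in-plane rotation, bounded at 1.2 nm, 5° and 10°. White noise will span 0–0.3 nm.

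Calibration. These values come from high-speed imaging and may be too small here. We will enlarge them until simulations encompass our roughest particles, because underestimating motion can severely reduce accuracy.

Training and assignment. A vision transformer with classification and denoising outputs will learn from at least one million min–max-scaled images, minimizing cross-entropy plus 100 × mean squared error against clean renderings. Particles will be background-zeroed, centered, cropped and classified. The assigned state's central structure alone will be fitted to each denoised particle.

Validation. Transfer to this instrument is unproven. We will test on distorted images from withheld trajectories and pool confused states. We will also inspect shape preservation, attention on the arm and tilt plausibility, and compare fractions with an independent fluorescence assay.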